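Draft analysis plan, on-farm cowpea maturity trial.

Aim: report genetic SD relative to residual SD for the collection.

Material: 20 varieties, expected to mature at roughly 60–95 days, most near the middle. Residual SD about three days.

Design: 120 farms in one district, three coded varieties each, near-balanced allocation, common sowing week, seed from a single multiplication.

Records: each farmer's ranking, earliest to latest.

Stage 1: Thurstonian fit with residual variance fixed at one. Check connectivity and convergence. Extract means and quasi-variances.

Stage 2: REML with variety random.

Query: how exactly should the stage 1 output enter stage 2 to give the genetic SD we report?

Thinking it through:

The usual route would treat the stage 1 means as responses, fix their error variances at the quasi-variances, and fit an intercept plus random variety. The square root of the variety component would then be your ratio. That works if the estimates are roughly normal, with precision largely unrelated to their values, so let me see whether yours will be.

Each variety appears on about 18 farms, which is reasonable replication, and the shared district, sowing week and seed source limit other disturbances. But a 35-day range suggests a genetic SD around eight or nine days, nearly three times the residual. Many rankings will be almost deterministic. With most varieties near the middle, a 60-day variety will probably come first in every appearance, and a 95-day variety last.

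Such a variety has no finite maximum likelihood estimate. The allocation can be connected, and the optimiser can report convergence, while returning an arbitrary extreme mean with an enormous quasi-variance. Weighted REML then nearly ignores the very varieties that contribute most to the genetic variance, so I'd expect an underestimate. Dropping the weights lets those arbitrary extremes inflate it instead, and adding pseudo-rankings makes the answer depend on the penalty. I'm fairly confident that this separation, or something close to it, will occur, though less sure how large the bias would be.

I therefore wouldn't feed stage 1 into stage 2 for the reported figure. Fit the rankings directly in one Thurstonian model, with normally distributed random variety effects and residual variance fixed at one per plot, integrating over the effects by MCMC. Check recovery by simulating your actual allocation at ratios of about two to four. Then report the variety SD with its interval, which is already genetic SD relative to residual SD.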